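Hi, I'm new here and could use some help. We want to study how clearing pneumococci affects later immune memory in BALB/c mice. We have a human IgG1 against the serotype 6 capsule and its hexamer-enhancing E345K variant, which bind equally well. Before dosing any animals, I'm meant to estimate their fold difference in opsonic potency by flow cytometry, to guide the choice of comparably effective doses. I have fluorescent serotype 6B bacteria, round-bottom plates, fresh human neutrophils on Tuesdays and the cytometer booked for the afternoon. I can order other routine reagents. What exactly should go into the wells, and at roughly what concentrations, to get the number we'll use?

The required number is a potency ratio that applies in BALB/c mice. Since the antibodies bind equally, any advantage of E345K should come mainly from better hexamer formation, C1q recruitment and C3 deposition. Wells without active complement would measure mostly Fc receptor uptake and could make the two look falsely alike.

Human serum with the available neutrophils would probably reveal a difference, but its size need not carry over. Human IgG1 engages mouse complement and Fc receptors differently, and the balance between those two uptake routes sets the ratio. Rabbit complement has the same drawback. Mouse serum with human neutrophils corrects only half the mismatch, so both should come from BALB/c mice, with bone marrow providing enough cells.

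Serum can itself mislead. Background anticapsular antibody is unlikely to be substantial in naive mice, and antibody-free wells will reveal background uptake. Lost activity matters more, because the mouse classical pathway is weak and labile. Serum should therefore be fresh, kept on ice and used generously, with heated serum showing whether complement contributed.

Surface-bound bacteria also make neutrophils fluorescent, but attachment reflects opsonization and is acceptable for this comparison. Saturation would hide a difference, so full curves are needed. Even then, clearance by liver and spleen makes the ratio an approximate dosing guide.

Per 50 µL, use calcium- and magnesium-containing HBSS, 0.1% albumin, 20% fresh naive BALB/c serum, 750,000 bacteria, 75,000 BALB/c marrow neutrophils and either antibody, diluted threefold from 30 to about 0.001 µg/mL. Opsonize for 20 minutes before adding neutrophils for 30, shaking at 37°C. Include antibody-free and heat-inactivated-serum controls. Divide the parent's EC50 for fluorescent neutrophils by the variant's. This should guide dosing better than human components, though only approximately.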